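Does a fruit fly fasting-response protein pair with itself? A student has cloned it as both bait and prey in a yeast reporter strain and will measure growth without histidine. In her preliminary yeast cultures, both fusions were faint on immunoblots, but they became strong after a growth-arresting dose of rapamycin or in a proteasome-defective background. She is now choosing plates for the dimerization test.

Visible colonies require both dimers and cell division. Ordinary agar permits division, but the proteasome leaves little protein to dimerize. Rapamycin preserves the protein but stops division. Meeting both requirements therefore means targeting destruction itself at a dose that cells tolerate. She should use agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS for drug entry, keeping DMSO/SDS plates for comparison. After three days at 30°C, reporter growth exceeding the negative control suggests dimerization. The dose is only a lightly tested starting point, so blank spots mean little until blotting confirms that both fusions accumulate.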